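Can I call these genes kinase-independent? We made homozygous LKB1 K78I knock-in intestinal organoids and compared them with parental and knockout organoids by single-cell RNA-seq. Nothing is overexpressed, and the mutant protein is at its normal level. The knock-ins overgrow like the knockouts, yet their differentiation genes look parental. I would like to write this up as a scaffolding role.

You cannot say that yet. K78I reportedly retains around a tenth of normal activity, and expressing it from the native locus does not make it inactive. A little activity can sustain transcription while failing to restrain growth. Make an inactive D194A knock-in, confirm normal protein level, localization and partner binding, and compare the same genes. If they resemble the knockout, they probably need low kinase activity. If they stay parental, scaffolding gains support. Meanwhile, call K78I hypomorphic and describe your result as consistent with different activity thresholds.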